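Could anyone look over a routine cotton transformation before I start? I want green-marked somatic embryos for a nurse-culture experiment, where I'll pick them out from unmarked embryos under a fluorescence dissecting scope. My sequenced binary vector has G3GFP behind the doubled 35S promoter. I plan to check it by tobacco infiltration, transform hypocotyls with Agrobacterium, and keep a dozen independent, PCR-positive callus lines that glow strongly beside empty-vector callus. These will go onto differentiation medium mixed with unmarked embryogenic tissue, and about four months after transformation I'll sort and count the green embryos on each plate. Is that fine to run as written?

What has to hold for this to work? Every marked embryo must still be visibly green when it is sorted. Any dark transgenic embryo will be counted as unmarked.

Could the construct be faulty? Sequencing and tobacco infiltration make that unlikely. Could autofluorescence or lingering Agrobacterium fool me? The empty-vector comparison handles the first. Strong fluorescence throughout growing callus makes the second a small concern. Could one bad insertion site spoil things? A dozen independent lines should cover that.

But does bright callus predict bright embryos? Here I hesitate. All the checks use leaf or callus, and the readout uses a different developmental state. What could change on the way? Either the promoter could weaken or this particular protein could give less signal in differentiated cells. All twelve lines share both, so they could fade together while staying PCR-positive.

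Would a ubiquitin promoter solve it? Only if transcription were the problem, and I can't work that out from the design. The answer comes from a limited set of experimental observations in cotton. G3GFP tends to turn pale in four-month somatic embryos despite bright callus, whereas sfGFP, Clover and tdTomato stay bright behind the same doubled 35S promoter. That knowledge is qualitative and the cause is unknown, but it points to the variant. A promoter swap could cost another four months while leaving the likely weakness in place. Picking brighter callus offers no assurance either, since the difference appears later.

So would I run it as written? No, because marked embryos would probably be undercounted. Since you want green, I'd put Clover or sfGFP in place of G3GFP in the existing vector.

How would I know it works in your cultivar? I'd grow some of each line alone and compare its embryos with stage-matched unmarked ones at fixed settings. Lines that remain easy to tell apart can be trusted for sorting.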